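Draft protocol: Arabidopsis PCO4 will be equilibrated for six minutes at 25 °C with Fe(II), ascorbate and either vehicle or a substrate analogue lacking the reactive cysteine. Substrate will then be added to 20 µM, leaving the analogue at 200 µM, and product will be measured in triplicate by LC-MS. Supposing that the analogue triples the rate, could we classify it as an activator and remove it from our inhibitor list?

Comments: The equilibration step allows binding without catalysis before measurement begins. A protein treated this way may start the assay in a different state from its control, so the comparison reflects both what the ligand did earlier and what it is doing now.

A tripling is well within what unreactive mimics do to PCO4 after preincubation. The probable reason is that the enzyme remains in a more active form when substrate replaces them. Matching the wait in the vehicle tube cannot cancel this, since that enzyme has no analogue to respond to. You could report enhancement under this protocol, but the peptide you struck off might slow the very same reaction when added with substrate. Classify it as follows.

1. For the primary test, put the analogue in a double-strength substrate mix and combine it with an equal volume of double-strength enzyme mix.
2. Keep preincubation as a separate condition, with vehicle and unrelated-peptide controls for each order.
3. Quench at 0, 0.5, 1, 1.5, 2 and 5 minutes, and fit each condition's linear range.
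4. Before claiming activation, check that the rate exceeds those with unrelated peptide and with freshly diluted enzyme.
5. Retain the analogue as an inhibitor if simultaneous addition lowers the rate beyond control scatter, and confirm by dose-response in that order.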